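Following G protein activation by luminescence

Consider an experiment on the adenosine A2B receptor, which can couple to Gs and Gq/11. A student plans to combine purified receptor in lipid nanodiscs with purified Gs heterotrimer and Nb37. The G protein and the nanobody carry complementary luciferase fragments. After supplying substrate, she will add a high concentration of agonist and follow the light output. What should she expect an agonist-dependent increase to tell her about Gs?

The only G protein in this mixture is purified Gs. That fact settles the interpretation, because the receptor's ability to couple to Gq/11 has no effect when Gq/11 is missing.

The same question needs more care in living cells. In HEK293 cells with their own G proteins, strong stimulation of overexpressed A2B receptors produces an Nb37 split-luciferase response that includes a Gq/11-dependent signal. Attributing all of it to Gs overstates Gs activity. Such experiments call for paired wells treated with DMSO or the Gq/11 inhibitor YM-254890, with Gs estimated from the response that withstands inhibition. How the additional signal arises is uncertain, but it depends on Gq/11 activation and therefore cannot occur in the student's mixture.

She can expect an agonist-dependent rise to reflect Nb37 binding to activated Gs. The ordinary analysis applies: she records a baseline, expresses each well relative to that baseline, and subtracts the response of wells given vehicle. She should run the assay without an inhibitor and read the corrected increase as a Gs signal.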